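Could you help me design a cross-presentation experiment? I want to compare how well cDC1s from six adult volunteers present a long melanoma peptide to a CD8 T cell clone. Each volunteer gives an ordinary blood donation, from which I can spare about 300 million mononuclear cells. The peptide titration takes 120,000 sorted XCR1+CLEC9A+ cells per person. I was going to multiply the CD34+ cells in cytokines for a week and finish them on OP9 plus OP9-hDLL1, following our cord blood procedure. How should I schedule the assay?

Put the freshly sorted progenitors directly on irradiated human bone marrow mesenchymal stromal cells (MSCs) and OP9-hDLL1 at 3:1, and book the T cells once you know your yield. Your titration depends on cell supply, and progenitors from non-mobilized adults may not multiply during that cytokine week. They can also do badly on purely OP9 stroma. Substituting MSCs for parental OP9 should give around tenfold more live cells, with cDC1-like cells better represented.

1. On day −1, lift the feeders with 0.05% trypsin. Give MSCs 16 Gy and OP9-hDLL1 30 Gy.
2. Combine 2,250 MSCs with 750 OP9-hDLL1 in each round-bottom 96-well, in IMDM containing 10% fetal calf serum, penicillin, streptomycin and 50 µM β-mercaptoethanol.
3. On day 0, gently remove unattached feeders and add 1,000 CD3−CD19−CD34+c-KIT+ cells per well. You should have about 45,000 per volunteer.
4. Add 100 ng/mL FLT3L, 5 ng/mL each of SCF, TPO and GM-CSF, 1 ng/mL IL-7 and 0.5 ng/mL M-CSF. Renew half the medium and cytokines every six to seven days.
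5. Run a pilot first, harvesting between days 14 and 21 to pick your assay day. Include OP9/OP9-hDLL1 wells, because the support for MSCs comes from one laboratory and others have had mixed results.
6. Count XCR1+CLEC9A+ cells in that pilot. Total growth may approach 100-fold, but only a subset will meet your gate.
7. Divide your target by the product of gated yield per progenitor and sort recovery. If those were 8 and 0.5, you would need 120,000 ÷ (8 × 0.5) = 30,000 progenitors, or 30 wells. Add wells to get more.
8. Sort before adding peptide and T cells. Otherwise, cDC2-like cells could contribute to the response. CD141 alone will not give a clean sort, because CD14+ cells here express it strongly.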